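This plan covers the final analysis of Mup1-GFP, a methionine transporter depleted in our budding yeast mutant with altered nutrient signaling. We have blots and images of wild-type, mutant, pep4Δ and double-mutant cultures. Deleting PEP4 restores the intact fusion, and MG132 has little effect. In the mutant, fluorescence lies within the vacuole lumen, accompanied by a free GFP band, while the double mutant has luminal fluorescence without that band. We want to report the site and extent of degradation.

We will interpret the rescue in the standard way, as evidence of vacuolar degradation. That reading becomes doubtful when a protein, particularly a soluble one under nutrient control, recovers without any sign of reaching the vacuole. In that setting, loss of Pep4 might be acting through signaling. Here the transporter is visibly delivered to the lumen and releases GFP only when Pep4 is present, so the existing data locate its breakdown and no further experiments on indirect rescue are needed.

For each independent culture, we will normalize the intact Mup1-GFP band to total lane protein, using unsaturated exposures, and express it relative to wild type on the same blot. The comparison of mutant with double mutant will give the extent of rescue. We will quantify processing as free GFP / (free GFP + full-length fusion) and plot individual cultures with means and confidence intervals. Representative images will accompany the graphs.

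The report will state that Mup1 is delivered to the vacuole in the mutant and degraded there in a Pep4-dependent manner.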